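The reporter mpeg1:mCherry is used to count macrophages and their resident relatives in zebrafish retina. It serves well in healthy tissue, but misses many apparent macrophages just after injury, possibly because activation turns it down. A general leukocyte antibody, backed by histology, finds them. When cells can change their badge, they must be identified another way.

Exercise.

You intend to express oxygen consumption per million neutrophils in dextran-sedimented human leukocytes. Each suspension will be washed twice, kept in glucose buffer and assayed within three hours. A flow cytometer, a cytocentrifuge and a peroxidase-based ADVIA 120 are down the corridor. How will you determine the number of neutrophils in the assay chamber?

Solution. The denominator must be measured after a procedure that can change the cells, so any badge that they might shed is suspect. Sedimentation is the counterpart of retinal injury, and myeloperoxidase of the reporter. Counting by that enzyme would make the denominator too small, and each neutrophil would seem to consume more oxygen than it does.

Avoid the suspension's automated differential, even when it raises no flag. Neutrophils give up myeloperoxidase during the gentlest routine isolation, and the ADVIA files some under monocytes. Its baso channel measures nuclear features and remains reliable, so use that for the total concentration. Then classify about 400 cells on a stained cytospin, recognising neutrophils by their segmented nuclei and pale granules. Multiply their fraction by the total concentration and by the volume added to the chamber.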